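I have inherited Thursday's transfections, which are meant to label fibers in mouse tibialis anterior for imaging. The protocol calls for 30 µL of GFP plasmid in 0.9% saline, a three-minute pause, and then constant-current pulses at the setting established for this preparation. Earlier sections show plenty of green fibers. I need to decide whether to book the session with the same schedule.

Injecting and then pausing is customary, and its flaw appears when the carrier is something nonionic like sucrose. Living muscle restores the lowered conductance within minutes, so the extra field at constant current is lost.

My plasmid is in saline, though. Saline does not lower muscle conductance, so there is no such advantage for me to race after. The current was also chosen for this carrier and this schedule. I will book the session as written, keep the three minutes consistent between animals and check the delivered current as usual.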